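A hasty reader would conclude that colicin N, an antibacterial protein, can do without its surface sugar receptor, since cells lacking a sugar-supplying enzyme still leak potassium when treated. Yet blocking the sugar's attachment stops the leak. Possibly the supply mutant retains enough receptor for a small dose.

Similarly, a potent enzyme can stunt yeast while its gene is repressed by glucose, probably because a few molecules are still made. Both supposed zeros act like low settings.

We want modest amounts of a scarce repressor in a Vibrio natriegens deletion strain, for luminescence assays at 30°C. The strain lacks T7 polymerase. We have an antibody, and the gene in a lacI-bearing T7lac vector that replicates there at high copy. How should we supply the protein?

This promoter also looks disabled, and a trickle can suffice wherever demand is small.

| Part | Colicin | Yeast | Here |
|---|---|---|---|
| Block | Supply deleted | Gene repressed | No T7 polymerase |
| Suspected remainder | Some receptor | Some enzyme | Host transcription |
| Magnifier | Abundant surface molecules | Potent catalysis | Many plasmids |

Assuming silence could underestimate expression and waste a week on cloning.

Here, though, the remainder may be useful. In E. coli without T7 polymerase, such a plasmid can give IPTG-adjustable levels above native. Vibrio needs its own test. First try the existing vector at 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM. Immunoblot equal total protein beside wild type to select a dose, and subclone if the band is missing or unresponsive.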